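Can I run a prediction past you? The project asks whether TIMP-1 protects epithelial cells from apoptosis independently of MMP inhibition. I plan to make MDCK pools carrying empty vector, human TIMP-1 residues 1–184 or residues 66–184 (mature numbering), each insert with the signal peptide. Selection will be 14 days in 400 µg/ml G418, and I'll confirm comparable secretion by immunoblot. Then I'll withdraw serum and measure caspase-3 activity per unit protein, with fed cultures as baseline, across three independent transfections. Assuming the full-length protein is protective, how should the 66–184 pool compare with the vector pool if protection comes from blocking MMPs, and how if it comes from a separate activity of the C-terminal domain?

Once the signal peptide is removed, the fragment retains some MMP-contacting residues around 66–70. However, it lacks Cys1, which coordinates the catalytic zinc, and much of the inhibitory domain's fold. Residual inhibition strong enough to mimic full-length protection is very unlikely.

During folding, Cys70, Cys99 and Cys124 lack their normal partners and could form incorrect disulfides. The C-terminal domain retains all three of its own disulfide pairs, and comparable secretion argues against wholesale misfolding, but some secreted material could be inactive. A non-reducing blot would reveal disulfide-linked aggregates.

At harvest, apoptotic cells detach, so discarding the medium would lose caspase activity. Combining floating and attached cells avoids this.

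If protection comes from blocking MMPs, the 66–184 pool should resemble the vector pool, with a similar rise in caspase-3 activity over fed baseline. If a separate C-terminal activity is sufficient, its rise should be smaller than the vector's, approaching that of the full-length pool. Protection would be good evidence of MMP independence, although residues 66–124 could contribute. Lack of protection would be less decisive, since a separate activity might require the intact protein.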